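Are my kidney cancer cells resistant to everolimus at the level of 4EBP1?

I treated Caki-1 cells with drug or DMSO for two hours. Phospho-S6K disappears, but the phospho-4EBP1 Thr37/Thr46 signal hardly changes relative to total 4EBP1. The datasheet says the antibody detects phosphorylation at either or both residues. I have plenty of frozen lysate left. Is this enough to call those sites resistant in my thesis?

Flat bands like yours can arise when doubly phosphorylated protein loses one phosphate and still binds the antibody. The double form falls, the single form rises, and their sum barely moves. Before claiming resistance, separate them by mass.

Denature, reduce, alkylate and trypsinise 100–200 µg of each lysate, which leaves both sites on one peptide. Spike every digest with equal amounts of heavy synthetic standards for the single form, the double form and an unmodified 4EBP1 peptide. Desalt, then capture overnight at 4°C with your blotting antibody covalently coupled to magnetic beads. Capture the unmodified peptide with its own antibody on separate beads.

Wash, elute and measure by MALDI, where the two phosphoforms lie 79.97 Da apart. For each form, divide the treated endogenous/standard ratio by the DMSO ratio, then divide by the unmodified peptide's fold change.

Report the two results separately. A fall in the double form means that these sites respond. Evidence for this masking is limited, so let replicate measurements decide whether it occurs in your cells.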